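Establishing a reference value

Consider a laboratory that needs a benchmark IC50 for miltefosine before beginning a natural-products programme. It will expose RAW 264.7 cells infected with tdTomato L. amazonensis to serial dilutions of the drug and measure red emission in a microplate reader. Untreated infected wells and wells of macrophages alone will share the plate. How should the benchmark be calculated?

A reporter measures drug potency as long as changes in signal reflect changes in parasite burden. That condition breaks down with the flavonol aglycones galangin, fisetin and morin, which add background at tens of micromolar in this assay. Their dose responses are hidden, and their potency has to be measured by counting stained amastigotes.

Here the only drug on the plate is miltefosine, for which fluorescence and counts agree. The ordinary calculation is therefore sound.

Subtract the mean reading of macrophages alone from every infected well. Using those corrected values, calculate percent inhibition as 100 × (1 − treated signal/untreated signal). Plot inhibition against the logarithm of concentration, fit a sigmoidal curve by nonlinear regression, and read off the concentration that gives 50% inhibition. The dilutions should extend to both sides of that point.

The result applies to miltefosine alone, and the natural products that follow will each need their own check for added background. For the benchmark itself, the laboratory should use the plate reader and report the fitted IC50.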